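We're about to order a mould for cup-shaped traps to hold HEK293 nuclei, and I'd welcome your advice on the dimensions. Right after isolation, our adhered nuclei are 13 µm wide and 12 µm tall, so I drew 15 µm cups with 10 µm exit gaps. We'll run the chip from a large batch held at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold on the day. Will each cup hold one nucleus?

Drawing from fresh sizes is usual, but glycerol-frozen nuclei can remain much smaller after dilution. Multiplying your width by 0.74 and height by 0.67 predicts about 9.6 by 8 µm, small enough to escape through your exits.

Hold the order, because those multipliers are provisional. Freeze half of one preparation, and record width and height separately for at least 20 nuclei from each half, in running buffer on the chip material. Recheck the thawed ones at your loading time. Size the cups from thawed values plus clearance, with exits narrower than the smallest nuclei you need.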